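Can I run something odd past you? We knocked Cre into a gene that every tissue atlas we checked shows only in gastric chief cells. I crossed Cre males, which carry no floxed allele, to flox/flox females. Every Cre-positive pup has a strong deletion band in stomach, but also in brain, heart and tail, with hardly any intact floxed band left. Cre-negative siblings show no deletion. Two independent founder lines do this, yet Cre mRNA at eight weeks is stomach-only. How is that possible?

Your gene is most likely expressed briefly in the early embryo. Deletion is permanent, so a pulse of Cre anywhere from the first cleavages to around gastrulation can mark nearly every tissue, while adult atlases and your eight-week mRNA show only current expression. Two lines agreeing points to the locus or the shared construct design.

The next possibility is that the targeting causes this early expression, particularly if a selection cassette with its own promoter remains. If so, remove it and retest. Cre carried over in sperm is unlikely because Cre-negative siblings are unaffected, and deletion in the father's germline cannot explain it because he has no floxed allele.

Look for the native transcript in wild-type embryos, starting with public single-cell datasets, which you can check today. Go stage by stage from the zygote through cleavage, blastocyst, implantation and gastrulation, because a pulse can end before the blastocyst forms or begin only after it implants. Finding it favors real embryonic expression over a targeting artifact, though it does not prove when Cre acted. Then cross your males to Ai14 reporter females and examine embryos at about E8.5 to E9.5. Nearly uniform red in Cre carriers alone would confirm early recombination.

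If the expression is native, breeding will not fix it. Use CreERT2 at this locus and induce in adults, or try Mist1-CreERT2, allowing for its activity in pancreatic acini and other secretory cells. With either, check several organs in the first reporter litter, including uninduced controls, before expanding the colony.

Meanwhile, treat these pups as whole-body heterozygotes that will probably transmit the deleted allele, and keep the deletion PCR in your routine tail genotyping.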